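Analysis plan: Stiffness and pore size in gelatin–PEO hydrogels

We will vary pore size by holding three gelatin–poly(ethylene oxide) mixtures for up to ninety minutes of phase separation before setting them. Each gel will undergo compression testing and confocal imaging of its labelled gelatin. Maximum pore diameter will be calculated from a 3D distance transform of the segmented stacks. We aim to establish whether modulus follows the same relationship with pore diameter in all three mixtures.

The longest holds could trap gelatin droplets inside pores, perhaps in just one mixture. A distance transform measures to any gelatin surface, so even a minute central droplet halves the apparent diameter and misplaces that gel on the stiffness plot.

We will inspect each mixture's coarsest stacks, tracing islands through depth to distinguish them from struts. Affected pores will be measured manually between their outer walls, alongside droplet-free controls, and plotted with separate symbols as less precise values. We will fit modulus against those diameters, retaining automated values wherever islands are absent.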